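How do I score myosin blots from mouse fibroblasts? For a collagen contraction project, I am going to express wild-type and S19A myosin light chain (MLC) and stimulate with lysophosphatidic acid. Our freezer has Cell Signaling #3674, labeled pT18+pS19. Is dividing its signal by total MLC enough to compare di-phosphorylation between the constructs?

In blots from thrombin-stimulated pig endothelial cells, #3674 recognizes S19A with just one phosphate, on T18. Expect that in your fibroblasts if T18 gets phosphorylated, and test it, since normalization cannot correct a misidentified band.

Put stimulated wild-type, S19A, T18A/S19A and vector samples on Phos-tag gels, which sort MLC by phosphate count, and use both antibodies. Set aside the endogenous bands found with vector. A one-phosphate S19A signal missing from the double mutant means pT18 alone. Compare your constructs using the two-phosphate band on the total-MLC blot.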